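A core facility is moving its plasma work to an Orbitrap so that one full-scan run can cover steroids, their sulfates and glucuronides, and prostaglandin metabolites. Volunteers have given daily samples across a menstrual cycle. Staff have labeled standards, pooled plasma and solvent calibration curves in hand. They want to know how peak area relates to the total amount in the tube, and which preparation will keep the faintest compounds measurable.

The customary preparation acidifies and precipitates plasma, but it can discard analyte with the protein, and phosphoric acid may worsen recovery.

Suppose a tube contains amount N. The pellet captures fraction p, fraction f of the supernatant is transferred, and extraction retains fraction e. With detector response k, the area is

A = kN(1 − p)fe.

An equal amount spiked into finished extract gives B = kN. After subtracting native signal, percent recovery is therefore

100A/(fB) = 100(1 − p)e.

Internal standard ratios cancel these losses, so use raw areas.

Higher resolution cannot shrink p, but cutting up binding proteins should. Shake unacidified plasma with 0.4 mg/mL proteinase K and 5 mM calcium chloride at 37 °C for 15 minutes. Precipitate with half a volume of 0.1 M ZnSO4 and one volume of cold methanol, then centrifuge.

To keep e high, mix five parts supernatant with three parts water. HLB retains the panel at this 25% methanol, and acetonitrile elutes it.

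The release mechanism is probable rather than proven. Verify that endogenous areas rise and plateau as digestion lengthens.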